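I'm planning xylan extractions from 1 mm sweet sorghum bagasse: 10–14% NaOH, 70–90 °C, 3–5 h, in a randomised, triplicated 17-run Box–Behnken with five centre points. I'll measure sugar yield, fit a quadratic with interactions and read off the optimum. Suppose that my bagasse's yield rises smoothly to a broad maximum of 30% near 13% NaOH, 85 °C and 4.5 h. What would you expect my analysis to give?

Let me put this in coded units first. Your centre is 12% NaOH, 80 °C and 4 h, so the true maximum sits at about +0.5 on each axis. That is about 0.87 units from the centre, while the twelve edge points are 1.41 units out, so it lies comfortably within the region you are sampling.

None of the runs lands on it, though. Could a quadratic based on three levels get the peak wrong? It would if there were a narrow spike between levels, a sudden collapse in yield or a strongly lopsided curve. But you have specified a smooth, broad maximum over fairly modest ranges, which is just the shape a quadratic approximates well. Mild asymmetry might shift the fitted peak a little, and on a flat top that costs very little yield.

As a rough illustration, suppose that yield falls by two percentage points times the squared coded distance from the peak. The centre would give 28.5%, the best edge runs also 28.5%, and the poorest about 20.5%. The fit would recover 30% from that curvature even though no run reached it. With triplicates and five centre points, ordinary extraction scatter should add little uncertainty to the height. The location will be somewhat less precise, because neighbouring conditions give almost the same yield.

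I would therefore expect positive linear terms and negative squared terms for all three factors, with interactions depending on how much one factor can substitute for another, and little lack of fit. Your analysis should give a maximum of about 30%, within roughly a percentage point if replication is reasonably tight, near 13% NaOH, 85 °C and 4.5 h, and the usual confirmation extraction there should agree.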